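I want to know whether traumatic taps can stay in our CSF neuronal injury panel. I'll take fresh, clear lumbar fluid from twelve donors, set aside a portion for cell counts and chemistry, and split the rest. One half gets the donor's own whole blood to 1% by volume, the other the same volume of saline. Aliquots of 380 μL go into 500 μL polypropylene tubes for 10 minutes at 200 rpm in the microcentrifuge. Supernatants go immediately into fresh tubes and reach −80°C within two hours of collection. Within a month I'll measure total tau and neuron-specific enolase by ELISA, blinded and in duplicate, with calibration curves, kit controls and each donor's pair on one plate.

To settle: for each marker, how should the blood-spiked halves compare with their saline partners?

The spin is only 200 rpm, which at a rotor radius of about 7 cm gives roughly 3 × g. Soluble tau and enolase won't pellet at any ordinary bench speed, but will the red cells? They settle at roughly 1 μm per second under gravity, so ten minutes moves them about 2 mm in a liquid column around 2 cm tall. Most will be transferred with the supernatant and will lyse on freezing and thawing.

That matters because red cells contain the γ-enolase subunit that neuron-specific enolase (NSE) assays detect. A 1% spike supplies about 50,000 red cells per μL, enough to release roughly tens of ng/mL of NSE, against a CSF background on the order of 10 ng/mL.

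As written, NSE should therefore be clearly higher in the spiked halves, possibly severalfold. Total tau should be close to that of the saline partners, since this much blood adds very little tau and both halves are diluted equally. Blinding, duplicates and kit controls won't flag the problem, because the extra enolase really is in the tube.

The NSE rise would mostly reflect freezing uncleared cells, so it wouldn't tell me whether a promptly cleared traumatic tap is usable. I'll spin both halves at about 2,000 × g for ten minutes, avoid the pellet, and check residual cells and haemoglobin before freezing. Tau should then still agree, and the NSE difference should shrink greatly.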